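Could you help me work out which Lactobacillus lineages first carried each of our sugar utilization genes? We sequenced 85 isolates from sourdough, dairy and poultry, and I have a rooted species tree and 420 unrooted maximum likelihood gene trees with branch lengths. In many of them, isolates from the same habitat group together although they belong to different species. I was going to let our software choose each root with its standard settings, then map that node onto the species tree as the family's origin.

Grouping by habitat suggests frequent horizontal transfer. Heavy transfer pushes roots chosen by duplication-transfer-loss parsimony toward the tips, so a recent recipient could look like a family's source. Settle the roots before mapping origins.

Start with minimal ancestor deviation (MAD), which uses branch lengths. It selects the root minimizing the root mean square of 2d(a,i)/d(i,j) − 1 across leaf pairs, where a is the ancestor of leaves i and j and d is path length. Reconcile these rooted trees with your species tree and count transfers per leaf.

Above roughly 0.05, keep the MAD root, because tuning costs will not rescue parsimony there. For the remaining families, reroot by parsimony with loss/duplication/transfer costs of 1/2/5. These place roots better than the usual 1/2/3.

MAD suffers when rates differ greatly among lineages, so check that widespread families split at the root about as evenly as your species tree does. Finally, the higher transfer cost is not known to improve inferred origins. Hold the roots fixed, map origins under several cost settings, and flag any that move.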